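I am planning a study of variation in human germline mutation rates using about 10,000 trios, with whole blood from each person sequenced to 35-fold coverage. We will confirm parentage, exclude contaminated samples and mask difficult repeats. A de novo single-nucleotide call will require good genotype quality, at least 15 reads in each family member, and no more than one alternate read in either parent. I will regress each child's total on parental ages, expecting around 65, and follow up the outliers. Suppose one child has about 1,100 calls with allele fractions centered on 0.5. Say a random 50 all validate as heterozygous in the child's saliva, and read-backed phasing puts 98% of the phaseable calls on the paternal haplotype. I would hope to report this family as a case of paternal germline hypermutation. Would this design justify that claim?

Your validation makes a strong case that the child really carries these variants. Sequencing errors would not reproduce in 50 of 50 saliva tests, and mutations arising during development would generally have lower allele fractions and fall on both parental haplotypes. Wrong paternity would produce vastly more calls, and you will have excluded it anyway.

But were the variants new in the father's germline? Your only evidence is their absence from his blood. An ordinary variant that he inherited could pass into his sperm while being lost from his blood, if a clone with a deletion or copy-neutral loss of heterozygosity had taken over. Such clones become more common with age. One would have to be nearly complete to leave at most one alternate read, which is rare, but you are selecting the extremes of 10,000 families, and true hypermutation is rare too.

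Your filters would not reliably catch this. Copy-neutral loss preserves depth, and even a deletion leaves about 17 reads, above your threshold. The father would look confidently homozygous, while genome-wide parentage and contamination checks would pass. Wherever the lost haplotype was transmitted and carried an allele the mother lacked, you would call a mutation. A few megabases could supply a thousand such calls, all heterozygous in the child, present in saliva and paternal. Add 65 real mutations, about four fifths paternal, and you get roughly the phasing result you describe.

Fortunately, the explanations differ in data you will already have. Hypermutation should scatter mostly novel variants across the genome. Loss in blood should concentrate known population variants in one or a few segments where the father lacks heterozygosity.

So the design alone would not justify the claim, and I cannot yet say which explanation is right. Map the calls against his heterozygosity and depth first. If they cluster, test them in his cultured skin fibroblasts, since saliva contains many blood cells. If they are dispersed and mostly novel, you would have good grounds to report paternal hypermutation.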